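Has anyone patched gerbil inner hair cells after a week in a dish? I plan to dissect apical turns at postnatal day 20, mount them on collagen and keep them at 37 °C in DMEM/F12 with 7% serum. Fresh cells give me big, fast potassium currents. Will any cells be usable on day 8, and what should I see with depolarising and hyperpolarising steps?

They should still be recordable, but their currents will look immature. Expect the fast BK component to vanish around day 5, leaving a large, slow delayed rectifier on depolarisation. Hyperpolarisation should reveal the returning inward rectifier I_K1, roughly 100 pA by day 8.

Your medium's calcium closes most resting transducer channels, whose current maintains maturity. To retain more BK current, add about 2.2 mM HEDTA and confirm that free calcium is near 40 µM. These figures come from few cells, so check your own time course against fresh tissue.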